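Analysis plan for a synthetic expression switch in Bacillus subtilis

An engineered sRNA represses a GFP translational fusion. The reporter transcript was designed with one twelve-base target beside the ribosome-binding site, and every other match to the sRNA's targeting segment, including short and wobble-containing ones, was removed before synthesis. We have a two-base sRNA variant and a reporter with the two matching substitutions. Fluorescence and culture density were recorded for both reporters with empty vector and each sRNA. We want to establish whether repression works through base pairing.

Compensation at one site can mislead when the same sRNA bases also pair elsewhere on the message, because the sRNA mutation breaks both contacts and only one is repaired. That situation calls for compensating sites singly and jointly. Here, other matches were removed during design, including weak ones. The standard comparison of two reporters under three conditions is therefore appropriate.

1. We will confirm from the construct records that the reporter substitutions face the altered sRNA bases and spare the Shine-Dalgarno core, start codon and predicted local fold.

2. We will subtract medium blanks, divide fluorescence by culture density and correct for cellular autofluorescence, comparing cultures at a similar growth stage.

3. We will check that both reporters are comfortably above background with empty vector, since repression cannot be judged in a reporter that is already dark.

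4. We will calculate fold repression as activity with empty vector divided by activity with sRNA. Each reporter will use its own control because leader substitutions can change basal expression.

5. We will report all four ratios with uncertainty estimated from independent cultures.

6. We will conclude that pairing is direct if the original reporter responds preferentially to the original sRNA and the altered reporter responds preferentially to the variant. A clean switch will require no additional constructs. A gel shift comparing both sRNAs on the altered target can corroborate it.

7. If the variant fails to repress its matching reporter, we will check that it accumulates, then consider misfolding, an incorrectly predicted duplex or an indirect effect.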